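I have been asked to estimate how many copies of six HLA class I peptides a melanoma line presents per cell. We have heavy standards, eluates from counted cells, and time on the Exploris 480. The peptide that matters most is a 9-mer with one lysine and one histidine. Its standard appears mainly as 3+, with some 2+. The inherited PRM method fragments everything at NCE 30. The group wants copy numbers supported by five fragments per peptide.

Before calibrating anything, I need to try that 3+ ion at about NCE 16. Copy numbers depend on measurable fragments, and 30 may destroy the ones I need.

My reason is the count of Arg, Lys and His, taken anywhere in the peptide and excluding the N-terminal amine. Three charges exceed two basic residues, and the spare proton probably promotes backbone cleavage at very little energy. The 2+ ion should start at 26 to 30, while the 3+ could peak ten units lower. That gap is thinly supported, so I will measure both.

Needing five fragments is no reason to compromise at 22. Several specific fragments can already be abundant in the mid-teens, even with plenty of precursor left.

I will tune all six standards, starting with ions whose charge exceeds their count.

1. I will infuse mixtures whose precursors do not share isolation windows.
2. For each charge state, I will cover NCE 4 to 42 in steps of 2, with five scans per setting in random order.
3. I will keep fragments of at least three residues and discard precursor-derived ions.
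4. After averaging replicates and ranking fragments at each energy, I will choose the energy giving the highest absolute intensity at rank five, checking that it falls on both sides.
5. I will divide that intensity by the fifth-ranked intensity at 30. A ratio of at least 1.5, with p below 0.05 in a one-sided Welch's test, marks a clear benefit.
6. I will confirm the dominant charge by LC-MS and record reference spectra at the chosen energy.

Then I can calibrate, using the same energy for light and heavy partners. Copies per cell will be endogenous moles times Avogadro's number, divided by cell count, and will be a lower bound unless I correct for purification losses.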